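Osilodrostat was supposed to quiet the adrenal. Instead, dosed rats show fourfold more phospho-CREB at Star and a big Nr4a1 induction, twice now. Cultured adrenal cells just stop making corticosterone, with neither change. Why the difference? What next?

This is most likely ACTH feedback. Osilodrostat inhibits 11-beta-hydroxylase, so corticosterone falls and the pituitary releases more ACTH. That drives cAMP signaling, CREB phosphorylation and Nr4a1 in the adrenal. Your cultures have no pituitary, so they show only the enzyme block.

I'd take these steps in order:

- Measure ACTH, corticosterone and 11-deoxycorticosterone in chilled EDTA plasma. Expect high ACTH and precursor, although corticosterone may have partly recovered. Use LC-MS for the steroids, since precursors can cross-react in immunoassays.
- Cross vehicle or osilodrostat with or without dexamethasone, using about six rats per group. Around 0.1 mg/kg subcutaneously, two hours before each dose, should suppress ACTH. Losing both adrenal changes would confirm feedback.
- Give cultures 10 nM ACTH, with and without drug. Phospho-CREB should rise within 15 to 30 minutes and Nr4a1 by an hour.

Dosing stress is the runner-up, mainly if controls were handled differently, so match handling and sample within two or three minutes of touching the cage. If the response survives verified ACTH suppression, check renin and separate capsule from inner cortex, because the drug also inhibits aldosterone synthase.

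For a transcriptionally quiet adrenal, keep glucocorticoid replacement in the protocol.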